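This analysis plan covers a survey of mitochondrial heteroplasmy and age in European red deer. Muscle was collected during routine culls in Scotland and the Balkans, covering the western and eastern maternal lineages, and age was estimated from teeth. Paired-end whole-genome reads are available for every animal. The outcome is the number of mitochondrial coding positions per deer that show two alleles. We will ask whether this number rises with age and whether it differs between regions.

The conventional analysis maps all animals to one mitochondrial reference and trusts quality filters to remove errors. Its flaw is that the lineage more distant from that reference can acquire excess mixed and missing sites, which deep coverage, strict mapping quality and a 15% cutoff do not prevent. We could therefore mistake distance from the reference for a regional difference. All reported counts will instead come from references matched to each deer's lineage.

A preliminary mapping will serve only to assign lineages from a coding-region tree, with no exclusions for mixed sites. For each major lineage, we will select a complete sequence near its root that lacks gaps, nonsense variants, clustered reversions and an excess of private mutations.

Every deer will then be mapped to each reference in separate, identically configured runs. We will retain properly paired primary alignments with mapping quality above 30 after duplicate removal. Minimum base quality will be 20 and minimum depth five. A position will count as mixed when its minor allele fraction reaches 0.15.

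Within each lineage, a paired rank test will compare mixed and missing coding counts between references. Poorer performance of each lineage on the other's reference will indicate bias. This check is needed because support for the effect comes from a single pipeline with mitochondrial-only references and unvalidated calls, so its size in deer cannot be assumed.

Lineage, region and age comparisons will use the matched alignments. Animals whose mixed or missing counts exceed the third quartile plus 1.5 interquartile ranges will fail quality control. Limits will be shared where lineage distributions agree and separate where they differ. Results will appear both before and after exclusion.

We will treat any difference removed by remapping as a likely artifact, without claiming that true levels are equal. Nuclear copies and contamination will remain possible sources of residual calls.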